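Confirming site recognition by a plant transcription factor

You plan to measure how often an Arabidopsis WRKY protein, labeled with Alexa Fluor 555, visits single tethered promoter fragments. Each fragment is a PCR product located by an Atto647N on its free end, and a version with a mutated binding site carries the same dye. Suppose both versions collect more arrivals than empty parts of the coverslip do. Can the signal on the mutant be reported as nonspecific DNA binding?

Possible causes: The protein may really bind the mutated DNA, or it may be sticking to the mapping dye. Dye sticking appears to occur between Atto633 on DNA and Atto565-Tris-NTA-labeled human TFIID on polystyrene-coated glass. It is not established for your protein and labels, so test before interpreting the signal.

Why the existing controls fall short: Empty areas report only sticking to the surface. The dye sits where the DNA sits, so better image alignment cannot separate the two, and the mutant carries the dye as well.

What to do:

1. Remake both fragments with a unique restriction site in the labeled primer, and anchor them by the opposite end. An NdeI cut that releases about ten nucleotides is suitable if the enzyme cuts nowhere else.
2. Tether the mutant in two matched chambers and save the spot positions in each.
3. Digest one chamber. Treat the other identically, but omit the enzyme. Wash both.
4. Add the same labeled WRKY preparation at the same concentration for the same time.
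5. Score arrivals against the saved positions and subtract surface background.

Reading the result: Clearly more colocalization in the chamber that keeps its dye indicates that the labeled end contributes false binding. If the chambers behave alike, it is reasonable to leave the dye on.

Is cutting sure to cure the problem? You can rely on it to remove most of the dye, roughly 95% with this NdeI design, while leaving the binding region tethered. That figure describes dye removal, and the size of any drop in false binding is not established. Your paired chambers show whether cutting makes a difference in your assay. If it does, map, digest and wash before adding protein in every run, for the intact promoter and the mutant alike.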